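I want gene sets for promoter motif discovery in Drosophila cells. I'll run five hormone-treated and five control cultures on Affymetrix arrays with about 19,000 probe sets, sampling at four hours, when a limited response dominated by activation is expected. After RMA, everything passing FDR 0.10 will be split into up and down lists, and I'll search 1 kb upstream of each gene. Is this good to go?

The weak point is that list membership rests on small differences, measured after normalizing an asymmetric response. Procedures that give every sample the same overall profile can leave unchanged items too high in one signal range and too low in another, and asymmetry probably encourages this. A test then selects items partly for how strong their signal is.

Your hormone provides the asymmetry, so either list could fill with genes that merely share an expression level. These would dilute real response elements. If they are mostly highly expressed genes, you might even present a housekeeping promoter motif as hormone-responsive.

Check the summarized values first, since skew that remains after RMA can supply most of the modest hits. Plot M, the log2 difference, against A, the average, for the two groups and for each array versus a reference of 25% trimmed means. An ordinary scatter plot can hide the curvature.

If there is any, take your N non-control probe sets, rank them within arrays, and delete the (N − 5000)/4 with the largest rank variance over all arrays. Do this four times, re-ranking because strongly activated genes displace the ranks of stable ones. Fit per-array lowess curves to the remaining 5,000 at span 0.25, subtract them from all probe sets, and build your motif lists from the corrected matrix.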